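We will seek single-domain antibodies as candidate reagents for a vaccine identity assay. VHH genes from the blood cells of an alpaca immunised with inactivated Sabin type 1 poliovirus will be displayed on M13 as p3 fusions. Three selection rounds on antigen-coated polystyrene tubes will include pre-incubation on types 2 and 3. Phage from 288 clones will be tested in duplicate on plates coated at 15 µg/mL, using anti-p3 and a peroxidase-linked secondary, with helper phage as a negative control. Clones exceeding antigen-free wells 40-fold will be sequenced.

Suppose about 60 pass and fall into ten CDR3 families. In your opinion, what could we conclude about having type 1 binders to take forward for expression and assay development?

About 60 positives from 288 clones, or 21%, in ten CDR3 families would be a good panel of candidate type 1 binders. Duplicate signals 40-fold above antigen-free wells, with a negative helper phage control, are hard to explain by sticking to plastic or by the phage coat alone.

Could binding depend on the phage or p3 fusion and vanish in the free protein? Multivalent display can flatter a weak binder, and an occasional clone expresses poorly. To undo the conclusion, however, this would have to affect nearly all ten families. VHHs naturally fold and bind without a partner domain, and their C-terminal attachment to p3 lies away from the binding loops. These also come from an immunised animal, so many should already be affinity matured. Losing a few is plausible, but losing the panel is very unlikely.

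The conclusion holds. Express one or two representatives per family, then rank them for affinity and discrimination of type 1 vaccine from types 2 and 3 as assay development begins.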